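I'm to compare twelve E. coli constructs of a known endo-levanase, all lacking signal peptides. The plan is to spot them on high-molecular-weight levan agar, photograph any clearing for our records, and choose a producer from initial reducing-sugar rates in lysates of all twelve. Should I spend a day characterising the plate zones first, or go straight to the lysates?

Poor secretion is the obvious worry, but lysing the cells takes care of that.

The mention of clearing gives me more pause. When candidates must show a secondary effect to advance, active ones lacking it are lost. Endo-levanase clones can turn levan agar cloudier, so selecting only clear halos would discard good producers. A plate screen would need both appearances counted and plugs checked chromatographically.

But that loss needs a selection step based on appearance, and this plan has none. All twelve reach an assay that measures bond cleavage, whatever their photographs show. A cloudy clone gets the same chance as any other. I'll go straight to the lysates and choose by initial rate.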